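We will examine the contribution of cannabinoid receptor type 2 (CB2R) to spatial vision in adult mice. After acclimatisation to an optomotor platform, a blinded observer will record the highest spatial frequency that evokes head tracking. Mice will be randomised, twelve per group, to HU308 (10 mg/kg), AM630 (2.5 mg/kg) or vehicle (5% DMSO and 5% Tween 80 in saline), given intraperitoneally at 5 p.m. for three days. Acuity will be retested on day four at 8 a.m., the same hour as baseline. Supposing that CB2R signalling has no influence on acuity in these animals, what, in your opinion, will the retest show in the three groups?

All three groups should retest at essentially their baseline acuity, with no meaningful difference between them. For a normally sighted pigmented strain such as C57BL/6, that means roughly 0.4 cycles per degree, with individual mice moving by perhaps a few hundredths in either direction.

HU308 activates CB2R, while AM630 blocks it and reduces its constitutive activity. If the receptor has no influence on acuity, neither action will move the threshold. The optomotor response is a reflex that needs no training and is stable in adults, so a second test should bring little practice effect. Testing at the same hour removes time of day as a source of change, and blinding keeps expectation out of the scoring.

Could three systemic doses change tracking through other receptors? The main candidate is CB1R, which is present in the retina and also affects movement and arousal. Either drug would have to occupy it substantially at the time of testing. HU308 has very little affinity for CB1R, and AM630 prefers CB2R by roughly a hundredfold or more. Both doses are in the usual range for targeting CB2R in mice, and the retest comes 15 hours after the last injection, when concentrations should be well below their peak. Weak actions at secondary targets are the first to fade as concentrations fall, and three daily doses are unlikely to accumulate enough to offset that. An off-target shift in acuity is therefore improbable. The overnight interval also allows any brief effect of injection or vehicle, which all groups share, to pass.

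The appropriate analysis compares each mouse's change from baseline across the three groups. With twelve per group, expect mean changes close to zero, and differences from vehicle for both HU308 and AM630 that lie within ordinary test-retest variation.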